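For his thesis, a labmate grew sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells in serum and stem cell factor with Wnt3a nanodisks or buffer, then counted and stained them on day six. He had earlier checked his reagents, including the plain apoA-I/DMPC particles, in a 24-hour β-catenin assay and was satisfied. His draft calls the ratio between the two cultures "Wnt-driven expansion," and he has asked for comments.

That label claims more than the design supports. The β-catenin assay addresses one pathway at one time, and plain particles can leave it unchanged while still increasing both total cells and absolute LSK numbers. His ratio combines their effect with Wnt3a's and probably overstates the protein's role. Nor can he argue that an HDL-like carrier would only slow growth, since suppression in animals or LDL-stimulated cultures does not predict what it does alone.

The essential repair is to carry plain particles through the entire culture, beside buffer and loaded disks from the same sort. They must match the loaded preparation in lipid composition, lipid and apoA-I dose, leftover detergent and feeding times.

He should tabulate viable cells and LSK cells, the latter being viable count times LSK fraction. For each, he should report plain/buffer and loaded/plain, paired across independent experiments. Only the second ratio describes what Wnt3a adds.

Support for the carrier effect is still narrow and its mechanism is unknown, so he must measure its share himself.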